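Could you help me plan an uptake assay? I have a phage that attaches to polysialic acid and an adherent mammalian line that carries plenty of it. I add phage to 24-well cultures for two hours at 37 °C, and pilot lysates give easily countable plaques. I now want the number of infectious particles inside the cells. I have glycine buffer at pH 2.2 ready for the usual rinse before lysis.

Skip the glycine. Acid can damage cells yet leave attached phage that you would count as internal, and proteases inactivate this phage only partly. Displace it with soluble receptor instead.

After two medium washes, incubate three times, five minutes each at 37 °C, in fresh medium containing 1 mg/mL polysialic acid. Wash five times with PBS, harvest, lyse and titer. Always subtract the titer of identically treated, unlysed cells, which should be a small fraction of the lysed titer. Evidence covers one phage and cell line, so confirm removal with fluorescent phage.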